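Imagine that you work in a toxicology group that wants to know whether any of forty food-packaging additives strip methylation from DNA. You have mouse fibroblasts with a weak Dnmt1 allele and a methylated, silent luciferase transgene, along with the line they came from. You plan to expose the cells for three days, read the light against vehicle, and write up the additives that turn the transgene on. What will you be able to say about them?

Bisulfite-sequence the transgene promoter in exposed and vehicle cells before you describe any additive as demethylating. Light tells you that a gene is being expressed, and that can happen with its methylation still in place. In human colon cancer cells with scarce, truncated DNMT1, drugs that act on histones can do exactly this, even though the untreated reporter is silent. Whether your mouse allele behaves that way is unknown, so find out before the main run.

Give your fibroblasts and their parent line vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine for 72 hours, and measure expression. Tazemetostat inhibits EZH2, and mocetinostat inhibits class I HDACs. If either raises expression, expect some positives that leave methylation alone. If only decitabine does, those are less likely at this locus.

Either way, every additive you mean to report gets sequenced. Where methylation drops, write that the additive demethylates the promoter. Where it holds steady, write that the additive activates the reporter without demethylating it.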